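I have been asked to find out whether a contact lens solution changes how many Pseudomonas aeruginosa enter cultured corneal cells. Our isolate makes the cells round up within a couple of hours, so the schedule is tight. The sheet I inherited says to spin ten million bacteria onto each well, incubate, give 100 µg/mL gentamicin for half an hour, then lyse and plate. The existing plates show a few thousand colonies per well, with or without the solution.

Before I trust those counts, I need to know that half an hour kills everything outside the cells. A 99.9% kill would leave 10,000 bacteria, more than my whole signal, and rinsing won't remove the attached ones. That background could make different treatments look alike.

I'll put the full inoculum in cell-free assay medium with 0.25, 0.5, 1 and 2 mg/mL gentamicin for 30 minutes at 37 °C, wash away the drug, and plate everything. The lowest dose that repeatedly gives blank plates becomes my working dose. Bordetella bronchiseptica can need about 1 mg/mL in that time, but the figure has thin support and may not transfer to Pseudomonas.

The spin goes too. Forced contact speeds up damage, and leaky cells admit the drug, killing the bacteria I want to count. I'll measure lactate dehydrogenase in the medium before lysis and shorten the infection if it exceeds uninfected controls.

Then I'll report 100 × recovered colonies / input colonies. Since strong gentamicin might reach internal bacteria, I'll confirm any difference by microscopy that separates inside from outside.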